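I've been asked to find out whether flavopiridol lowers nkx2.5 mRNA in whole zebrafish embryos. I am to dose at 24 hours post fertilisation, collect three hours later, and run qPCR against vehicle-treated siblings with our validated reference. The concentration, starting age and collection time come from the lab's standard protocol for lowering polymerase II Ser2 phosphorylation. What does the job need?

Would one collection mislead me? It could after a long exposure. Over three days in flavopiridol, larvae regain Ser2 phosphorylation and gata4 swings from low to high, so for that design I'd want RNA and phosphorylation measured at both ends. But I'm collecting at three hours, under the very conditions already known to lower phosphorylation at this age. These embryos count as inhibited, and a time course adds nothing I need. I'll collect once, normalise to our reference, and report the drug's effect on nkx2.5 relative to the siblings.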